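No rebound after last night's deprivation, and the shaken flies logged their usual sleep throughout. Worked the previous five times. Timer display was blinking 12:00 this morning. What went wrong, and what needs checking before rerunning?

Most likely a power cut reset the timer and the shaker never ran. A blinking 12:00 points to lost power, and flies that slept normally have nothing to rebound from.

Before rerunning, check the following:

- Reset the clock and see whether the program survived. Run a short test with the rack loaded, since some shakers stay in standby after losing power.
- Look for gaps in the monitor files and the incubator's light and temperature records, and check its clock. The same outage may have shifted the light cycle.
- Check for a loose plug or a shared circuit that trips, especially if nothing else lost power.

If the timer switches but nothing moves, plug the shaker straight into the wall. If it runs, replace the timer, and if not, check the shaker's fuse and drive. If it shakes normally, make sure the monitors are firmly clamped.

Record last night as a failed deprivation. If lights and temperature held and the flies are still within your usual age range, you can reuse them tonight. If the lights shifted, allow about three days to re-entrain or use a fresh batch.

Fit a backup battery or use a timer that keeps its settings, and watch the first few shakes before leaving. An empty monitor channel won't confirm shaking, but a phone logging vibration on the platform will.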